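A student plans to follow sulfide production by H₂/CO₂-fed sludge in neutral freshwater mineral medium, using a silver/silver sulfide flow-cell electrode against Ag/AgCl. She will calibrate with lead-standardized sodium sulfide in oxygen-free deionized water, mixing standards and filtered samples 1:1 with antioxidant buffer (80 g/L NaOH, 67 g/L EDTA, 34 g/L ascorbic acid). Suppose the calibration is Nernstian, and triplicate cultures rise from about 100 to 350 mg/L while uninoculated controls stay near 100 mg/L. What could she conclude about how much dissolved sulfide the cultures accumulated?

Let's start with what the electrode needs. It senses free sulfide ion activity, so a calibration in clean water transfers only if samples end up with the same pH and ionic strength, and nothing else binds sulfide or attacks the membrane.

Could the medium's salts break that match? After mixing, we have about 1 M NaOH before neutralization by the other ingredients, plus roughly 0.1 M each of EDTA and ascorbate. Freshwater medium contributes perhaps a few tens of millimolar salts, and its bicarbonate and CO₂ consume only a small share of the hydroxide. Standards and samples therefore see nearly the same matrix. EDTA holds the metals, ascorbate limits oxidation, and chloride and phosphate cannot compete with sulfide for silver at these levels.

Now we can size it. Going from 100 to 350 mg/L shifts the potential by about 16 mV, while the matrix difference is probably around a millivolt or less, meaning several percent in concentration. The steady controls also argue against drift or abiotic production.

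We should also consider that about half the sulfide at neutral pH is volatile H₂S. Slow, open filtration could lose some, but prompt transfer into the alkaline buffer keeps that loss small.

So she can conclude that the cultures accumulated about 250 mg/L of dissolved sulfide, roughly 8 mM expressed as sulfur, through the sludge's activity. Total production may be higher, because headspace H₂S and precipitated metal sulfides lie outside that measurement.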